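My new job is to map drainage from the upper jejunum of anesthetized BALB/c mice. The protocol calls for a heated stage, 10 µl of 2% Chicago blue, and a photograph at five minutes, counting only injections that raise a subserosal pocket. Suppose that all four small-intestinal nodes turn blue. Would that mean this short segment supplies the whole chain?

Accidental injection into the lumen is the obvious fear, but requiring a pocket deals with that.

What bothers me is treating the point of delivery as the only source. If a label spreads sideways while it is being carried off, its source becomes a whole region, and all that region's destinations get credited to one spot.

At 2%, Chicago blue spreads along the gut, lymphatics and nodes, and so does Evans blue. Four blue nodes would therefore not establish four draining nodes. The upper jejunum normally supplies only the first two from the proximal end, so I would be overstating its territory.

I'll switch to Chinese calligraphy ink, which holds its position and reaches the node in seconds. The order must specify that, preferably AMI, because India ink and graphite look similar but give no visible drainage, for reasons still untested. First I'll confirm that 10 µl, as supplied, stays compact in the ileum and darkens a vessel and node within a minute. Then I'll inject the jejunum and photograph at one minute.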